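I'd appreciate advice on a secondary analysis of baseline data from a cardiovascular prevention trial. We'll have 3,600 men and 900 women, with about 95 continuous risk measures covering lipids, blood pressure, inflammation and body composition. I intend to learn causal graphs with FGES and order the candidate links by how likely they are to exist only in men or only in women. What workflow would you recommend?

Handle the men's links and the women's links as separate searches. Using just 900 men throughout looks even-handed, but for men-only links it does no better than bootstrapping the complete groups, judged by area under the ROC curve (AUROC). For women-only links, equal numbers do tie or win.

First, resample 3,600 men and 900 women with replacement, many times over, and run FGES on every sample. For each link, subtract the proportion of women's graphs containing it from the proportion of men's. Sort from highest to lowest for your men-only list. Be prepared for false positives, since a modest effect in both sexes may be detectable only among the men.

Second, repeatedly select 900 men without replacement and fit those samples. Subtract each link's proportion in these graphs from its proportion in the women's bootstrap graphs. That orders your women-only list. If you care more about precision-recall or cross entropy, be aware that this matching sometimes worsens them.

Third, test the choice. It holds for sparse linear Gaussian data and for biomedical data with engineered differences, but I can't vouch for it with actual sex differences, hidden confounders, or links that differ only in strength. Divide the men at random into 2,880 and 720. Permute a few variables in one part and a few others in the second. Make two reference graphs by fitting all 3,600 men with each set of variables permuted in turn. See how well each scheme recovers the reference differences in each direction.

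Fourth, simulate risk factor data like yours with known differences, at 3,600 and 900, and repeat that comparison. Use those exact counts, because the size of the smaller group matters more than total enrollment.

Fix your metric before looking. Should one scheme prove at least as good for both lists, run it alone. Should the expected split appear, use complete groups for the men's list and matched groups for the women's.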